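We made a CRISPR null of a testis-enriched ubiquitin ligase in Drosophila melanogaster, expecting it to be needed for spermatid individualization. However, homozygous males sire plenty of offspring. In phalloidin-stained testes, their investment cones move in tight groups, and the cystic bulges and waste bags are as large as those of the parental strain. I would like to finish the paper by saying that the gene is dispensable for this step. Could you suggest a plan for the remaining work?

None of your observations shows a membrane around an individual spermatid. Cones can travel together without enclosing spermatids or stripping their cytoplasm, while successful cysts in the same testis supply sperm. Your flies could look just as they do with about half their cysts failing completely. The evidence for this is thin, and its frequency among mutants is unknown, so check your line by transmission electron microscopy.

1. Decide beforehand how far from the parental strain a result may fall and still count as normal.
2. Cross-section testes from several mutant and parental males aged two to four days.
3. Select mature cysts, since young ones normally share cytoplasm. Look for a central position and differentiated mitochondrial derivatives, with an electron-dense major derivative. Darkening starts before individualization, so measure how often these criteria admit unfinished cysts in controls.
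4. Score enclosure. All 64 spermatids should have their own membrane around one axoneme and its derivatives. Several axonemes in common cytoplasm mean failure, often with enlarged minor derivatives.
5. Score cytoplasm removal separately, because enclosed spermatids can keep large cytoplasmic fingers. Active effector caspase staining that lingers behind the bulge supports poor clearance, provided your mutant stains at all.
6. Count each cyst once and report the defective fraction per male. Zero failures in n independent cysts gives a 95% upper bound of about 3/n, or 10% for 30. Clustering within males makes that optimistic.
7. Check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, any failure may be secondary.

Call the null normal only if both scores fall within your margin. Partial failure would mean that the ligase contributes without being absolutely required, and double mutants could then test for overlapping pathways. Until you have sections, write that males are fertile and cone movement appears normal, and leave the requirement open.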